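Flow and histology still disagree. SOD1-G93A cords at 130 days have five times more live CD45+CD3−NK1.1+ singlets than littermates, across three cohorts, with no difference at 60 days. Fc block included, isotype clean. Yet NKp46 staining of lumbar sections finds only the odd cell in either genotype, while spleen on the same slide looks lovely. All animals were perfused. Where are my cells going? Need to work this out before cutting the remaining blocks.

I suspect your extra events are microglia or macrophages, which can express NK1.1 in symptomatic SOD1 cords. That signal survives Fc block and leaves the isotype clean, so your histology may be right. Evidence on NK infiltration in this model is mixed, so check lineage first.

Before cutting, backgate your existing files. NK cells should be CD45-bright with low side scatter and no autofluorescence in an empty channel. Then restain a cord of each genotype, adding NKp46, CD49b, CX3CR1 and F4/80, with a diseased-cord NK1.1 FMO. See whether the excess lies in CD45-intermediate CX3CR1+ microglia or CD45-high F4/80+ cells before applying a CD64/Ly6G dump. Count only nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells as NK. Don't dump CD11b, which NK cells express.

If they are genuine NKp46+ lymphocytes, they may lie in meninges, roots or vessels, or simply be sparse: 1,000 cells along 30 mm of cord gives one per three 10 µm sections. Calculate your expected number, then run the meninges separately after intravenous CD45 labelling before deciding where to cut.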